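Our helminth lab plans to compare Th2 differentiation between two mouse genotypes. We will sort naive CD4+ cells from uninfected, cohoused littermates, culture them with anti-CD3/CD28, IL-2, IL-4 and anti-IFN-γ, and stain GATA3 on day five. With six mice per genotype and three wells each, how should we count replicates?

Differences between colonies would be the usual concern, but cohoused littermates take care of that.

Before counting anything, I would ask whether the stimulus suits the cells' history, since a recipe for starting differentiation may misdirect cells that are further along. Th2 cells already primed by Heligmosomoides polygyrus become ST2+ and tissue-resident-like in IL-2 plus IL-33 alone, and anti-CD3/CD28 reduces their frequency and number by an unknown mechanism. Your cells, however, are naive, and you want ordinary Th2 differentiation, which requires receptor stimulation.

Keep the standard polarization as written. Process both genotypes together on each culture day, average the three wells from each animal, and analyse six biological replicates per genotype, with culture day as a block if you split the work.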